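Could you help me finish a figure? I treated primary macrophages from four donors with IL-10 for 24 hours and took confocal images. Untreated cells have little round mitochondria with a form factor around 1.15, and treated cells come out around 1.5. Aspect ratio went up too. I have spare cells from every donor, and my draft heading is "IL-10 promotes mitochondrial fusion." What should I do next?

Nearly round mitochondria sit at the bottom of the form factor scale, so budding during fission raises their score just as elongation does. Aspect ratio shares that weakness. Hold the heading and repeat the treatment, fixing cells at 24 hours for electron microscopy. Measure the greatest edge-to-edge distance of 100–150 profiles per condition, then compare distributions and donor means. Smaller profiles would support fragmentation, while longer ones with continuous tubules would support elongation. Until you have those sizes, say only that the mitochondria became less circular.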